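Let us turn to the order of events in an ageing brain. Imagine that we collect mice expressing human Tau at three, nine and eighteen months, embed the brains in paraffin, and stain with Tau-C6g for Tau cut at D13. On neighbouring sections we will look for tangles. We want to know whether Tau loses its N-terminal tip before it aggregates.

Most of you would call the first age with staining the onset. But Tau-C6g stains brain sections even from wild-type mice, whose Tau is described as lacking the epitope, so you might be dating a fragment that isn't there. At each age, demand blank wild-type sections. Then preincubate the antibody with Caspase-6-digested Tau, which must erase the signal, and separately with intact Tau, which must not. Could a negative blot establish "not yet"? No, because blotting detects the recombinant digest but remains unvalidated in brain. We assign an onset only from staining that passes both tests.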